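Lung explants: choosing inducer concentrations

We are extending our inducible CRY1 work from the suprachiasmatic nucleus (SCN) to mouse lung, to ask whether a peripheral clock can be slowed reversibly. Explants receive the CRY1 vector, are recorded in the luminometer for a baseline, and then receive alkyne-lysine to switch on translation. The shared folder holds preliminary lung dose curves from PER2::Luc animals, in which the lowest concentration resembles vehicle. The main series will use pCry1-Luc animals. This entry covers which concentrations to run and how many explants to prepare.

The preliminary curves come from animals whose PER2, a direct partner of CRY1, carries luciferase. The main series will have native PER2. In SCN, that move can roughly double the lengthening at higher doses and reveal an effect at a dose that seemed inert. Do not trim the lung design to fit the old curves.

1. **Plan for a larger response.** The working adjustment in SCN is an extra 0.7–1 h across 1–10 mM. For lung, treat this only as a hint of direction and scale. The evidence is thin even in SCN, and the fusion has not been shown to be the cause.

2. **Retain the lowest concentration.** The threshold can differ between lines, so scaling up a zero tells you nothing. Matching baseline periods do not establish matching sensitivity either.

3. **Calibrate in lung.** Run both genotypes together at vehicle, 1, 5 and 10 mM, using one vector batch so that batch potency cannot pass for a line difference. Take your planning effect and SD from the pCry1-Luc explants.

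4. **Size the groups for the low dose.** Discount its pilot effect, because small pilots are noisy. For 80% power and two main comparisons with vehicle, use 19 × (SD/effect)² + 1 per group. If the discounted effect equals the SD, you need 20 explants.

5. **Protect the top of the curve.** Begin with 25% extra explants at 10 mM and keep the middle dose. CRY1 represses the promoter driving this reporter, which may help flatten traces until no period can be fitted. Adjust the allowance after the pilot, and report all exclusions.

6. **Confirm that the clock has slowed.** Look for lengthening over several cycles, recovery after washout, and agreement with an independent rhythmic readout in the same explants. One late peak could be just a phase shift.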